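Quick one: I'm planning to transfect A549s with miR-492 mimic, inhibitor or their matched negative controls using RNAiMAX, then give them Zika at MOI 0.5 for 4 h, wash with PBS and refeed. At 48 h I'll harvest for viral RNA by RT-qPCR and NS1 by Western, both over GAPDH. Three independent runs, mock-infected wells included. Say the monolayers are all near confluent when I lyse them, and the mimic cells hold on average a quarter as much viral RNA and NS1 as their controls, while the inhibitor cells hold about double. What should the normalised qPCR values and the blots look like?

Both readouts are ratios to GAPDH, so they will track viral material per cell provided that GAPDH stays reasonably steady. Infection or transfection could disturb it through cell damage, but erasing the effects would take a fourfold fall in GAPDH with the mimic and a twofold rise with the inhibitor. Near-confluent monolayers argue against major cell loss, and the matched controls share the lipid and oligonucleotide exposure, so shifts of that size are unlikely.

Leftover inoculum could also add viral RNA to every infected well and compress the differences. After an MOI of 0.5, a wash and 48 hours of replication in permissive A549 cells, however, newly made RNA should far exceed it. NS1 is nonstructural, so its presence in the washed cells mainly reflects new synthesis.

With each matched negative control set to 1, the normalised viral RNA should therefore be about 0.25 for the mimic and about 2 for the inhibitor. These correspond to ΔΔCq values of about +2 and −1, with similar GAPDH Cq values throughout. The blots should show NS1 at roughly 45–50 kDa in boiled, reduced samples, about a quarter as intense as its control with the mimic and about twice as intense with the inhibitor, over even GAPDH bands at unsaturated exposures. Densitometry will be more approximate than qPCR. Mock wells should show GAPDH, but no NS1 band or specific viral amplification.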